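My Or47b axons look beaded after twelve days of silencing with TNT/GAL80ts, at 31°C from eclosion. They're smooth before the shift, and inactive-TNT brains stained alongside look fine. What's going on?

Most likely TNT is damaging the axons. Young adults are especially vulnerable, and warmer induction makes more toxin, so twelve days at 31°C from eclosion is harsh. Provided your inactive-TNT flies had the same schedule, heat alone, age and fixation are unlikely explanations.

That control cannot distinguish toxicity from degeneration caused by prolonged silencing. Your marker could also be accumulating in swellings along intact fibers. To separate these:

- Check continuity in your existing brains with high-resolution stacks. Beads joined by thin strands suggest swelling or early degeneration, while gaps and debris indicate fragmentation. Use a membrane marker such as mCD8::GFP, since synaptic markers are naturally punctate.
- Sample at about 4, 8, 12 and 18 days, scoring roughly ten brains per group blind. Progression from beads to fragments supports degeneration.
- Silence another way, with Kir2.1 or shibire-ts. Similar beading implicates lost activity or output, though a negative result needs confirmation that silencing worked.
- Count labeled cell bodies in the antenna to distinguish axon damage from neuron death.

If you need silenced but intact axons, use the lowest dose that works. Keep all groups at 17°C until about eight days after eclosion, then induce at 27.5°C for about four days. These are starting points for Or47b and may not eliminate damage, so score axons blind before measuring volumes. If beading persists, use older flies or cooler, shorter induction. Confirm the block too, for example by imaging odor responses in projection neurons. This schedule will miss plasticity confined to the first days of adulthood.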